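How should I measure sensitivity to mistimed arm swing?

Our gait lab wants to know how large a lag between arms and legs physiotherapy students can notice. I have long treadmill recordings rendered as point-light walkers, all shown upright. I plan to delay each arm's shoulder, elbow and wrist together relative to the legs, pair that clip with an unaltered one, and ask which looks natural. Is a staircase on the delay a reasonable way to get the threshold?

**Best answer:** Yes, that design measures what you want.

Delaying a limb as a unit causes trouble when an experiment relies on an upright advantage over inverted figures to demonstrate biological motion processing. Such shifts can give about the same threshold either way up, and for that purpose you would disturb the timing among each limb's joints. Your walkers are all upright, and coordination between limbs is the very thing you are asking about. Pulling the wrist out of time with the elbow would add a different cue, allowing students to answer without judging the arms against the legs.

Keep your manipulation. Randomize the order of the clips and their starting points in the stride, and leave enough recording at both ends to avoid jumps. Give both clips the same generous duration, because judging timing across limbs takes a while. Keep the delay below half a stride, since walking repeats and longer delays move back toward alignment. Then run the staircase, fit accuracy against delay, and report each student's 75 percent correct point in milliseconds or as a fraction of the stride.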